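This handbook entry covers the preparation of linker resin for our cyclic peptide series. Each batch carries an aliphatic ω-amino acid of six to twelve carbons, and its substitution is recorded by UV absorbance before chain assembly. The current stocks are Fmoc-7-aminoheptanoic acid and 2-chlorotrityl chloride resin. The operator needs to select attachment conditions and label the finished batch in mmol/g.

1. Confirm the stocks. Acetic acid/methanol with molecular sieves, in preference to orthoformate, serves poorly soluble, unprotected amino acids condensing with indole aldehyde resin. Our protected linker attaches through its carboxyl without forming water, so standard loading applies.
2. Shake the resin for 2 hours with 1 equivalent of linker and 4 of DIPEA in dry dichloromethane. The base generates the reacting carboxylate.
3. Cap with methanol/DIPEA to quench leftover sites.
4. Wash and dry before quantifying Fmoc release, because retained solvent lowers the apparent substitution.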